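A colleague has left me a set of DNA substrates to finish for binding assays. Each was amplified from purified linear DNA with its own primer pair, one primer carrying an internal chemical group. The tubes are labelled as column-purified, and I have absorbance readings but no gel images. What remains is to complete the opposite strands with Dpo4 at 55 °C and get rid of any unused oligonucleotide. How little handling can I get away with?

The usual shortcut is to pipette Exonuclease I into the finished fill-in, which starts a race it may lose. At 37 °C, spare primers can anneal weakly to one another, and Dpo4 can copy them into duplexes that a single-strand nuclease leaves alone. Even a fading primer band could partly mean conversion into dimers.

Neither absorbance nor an earlier column proves my tubes are free of primer. I need denaturing PAGE with SYBR Gold, and only samples with undetectable primer qualify for direct addition. Everything else, including anything unchecked, goes from 55 °C straight onto a column to strip out enzyme and nucleotides.

Those eluates get ThermoPol to 1X. Each 100 µl then receives 0.5 µl of Thermolabile Exonuclease I, followed by 4 minutes at 37 °C, ice while the block heats, 1 minute at 80 °C, and a final column.

This advice comes from one laboratory, with no safe primer level established. I'll compare each substrate before and after digestion on native and denaturing gels, and gel-purify any that gains a shorter band.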